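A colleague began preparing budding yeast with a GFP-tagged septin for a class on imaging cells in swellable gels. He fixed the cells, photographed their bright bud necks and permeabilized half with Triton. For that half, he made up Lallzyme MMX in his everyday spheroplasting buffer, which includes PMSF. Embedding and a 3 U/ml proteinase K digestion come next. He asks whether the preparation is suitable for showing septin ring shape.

I would restart from the untreated half, using Lallzyme with neither PMSF nor prior detergent. In fission yeast, its protease impurity seems to make up what such light proteinase K treatment leaves undone, and suppressing it hinders even swelling. Ring shapes could therefore mislead the class. Avoiding early Triton spares GFP, as does including 0.05% fresh glutathione at gelation. Support for this is slim and may not extend to budding yeast. Start at 3 U/ml of assayed proteinase K, then adjust until cells and nuclei enlarge equally, by about fivefold.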